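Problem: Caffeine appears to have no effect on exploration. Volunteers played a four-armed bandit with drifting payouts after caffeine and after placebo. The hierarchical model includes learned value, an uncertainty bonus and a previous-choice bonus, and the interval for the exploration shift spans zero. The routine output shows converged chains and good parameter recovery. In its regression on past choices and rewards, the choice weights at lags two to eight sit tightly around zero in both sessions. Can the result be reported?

A flat exploration effect can mislead when people repeat choices from several trials back regardless of reward. Because recently chosen arms are also the least uncertain, that repetition passes for uncertainty avoidance, and a drug that weakens it can conceal a real drop in exploration. Such data need a decaying trace of the whole choice history, with drug shifts on its weight and update rate.

Here the regression has already looked for that behaviour. Choices older than one trial carry no weight under either caffeine or placebo, and the estimates are precise. The previous-choice bonus therefore covers the repetition that is present, and you can keep the model you have.

Report the fit of P(i) ∝ exp[β(μ_i + φU_i + ρC_i)], where μ is expected payout, U is uncertainty, and C is 1 for the arm just played and 0 otherwise. Give the group shifts in β, φ and ρ with their intervals. State that no change in directed exploration was detected, and say how large a change the interval for φ still allows.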